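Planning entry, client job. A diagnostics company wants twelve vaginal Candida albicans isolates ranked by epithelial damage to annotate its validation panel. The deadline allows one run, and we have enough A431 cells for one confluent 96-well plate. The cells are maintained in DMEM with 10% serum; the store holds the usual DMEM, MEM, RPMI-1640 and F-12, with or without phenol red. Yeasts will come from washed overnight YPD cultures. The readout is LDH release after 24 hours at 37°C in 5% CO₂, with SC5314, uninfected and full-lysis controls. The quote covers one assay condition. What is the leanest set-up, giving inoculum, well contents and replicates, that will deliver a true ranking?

Twelve isolates and three controls make fifteen groups, so four wells each fills the inner sixty exactly and keeps my samples away from edge evaporation. Those are technical replicates, which should separate strong from weak damage but will not resolve close neighbours.

I could keep the cells in DMEM for convenience, but the medium also feeds the fungus. Serum has to go, since it adds LDH background and induces hyphae itself. Without it, DMEM and MEM supply no biotin, which C. albicans needs, so washed yeasts would depend on reserves and whatever the epithelium provides. That risks ranking tolerance of vitamin limitation. RPMI contains biotin, supports hyphae and will sustain A431 for a day. F-12 has some biotin too, but carries less bicarbonate and includes pyruvate, which can inhibit the LDH detection reaction. RPMI suits 5% CO₂, and omitting phenol red lowers the optical background.

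Too heavy an inoculum would push the damaging isolates towards complete lysis and exhaust the medium, while too light a dose would leave weak ones at background. About 20,000 yeasts per confluent well should fall between those limits at 24 hours. Cell size and clumping vary among isolates, so I want counts rather than optical density. Washing already deals with YPD carryover. Neutral medium does not reproduce vaginal acidity, but acidifying it would compromise both the monolayer and LDH activity. Saturating the detection reaction could still flatten the top of the ranking.

I will rinse the monolayers and add 20,000 counted yeasts per well in 200 µL of serum-free, phenol-red-free RPMI-1640, using four scattered inner wells per isolate and control, with PBS around the perimeter. I will read LDH diluted into its linear range, subtract uninfected background and rank by percentage of full lysis, reporting indistinguishable isolates as ties. I am fairly confident of the broad order under this condition.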